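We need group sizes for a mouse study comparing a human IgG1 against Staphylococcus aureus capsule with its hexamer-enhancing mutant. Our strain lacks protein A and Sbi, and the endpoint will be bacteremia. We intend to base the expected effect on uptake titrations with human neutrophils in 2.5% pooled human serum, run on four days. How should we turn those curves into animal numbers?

Fc capture by staphylococcal proteins is the obvious concern, but your strain lacks the two main culprits.

Your calculation carries an effect size across species, although the effect needs the host's cooperation. A new host may cooperate more readily with the unimproved molecule, making the contrast smaller.

Here the host contributes complement. In pneumococcal work, a wild-type anti-capsular IgG1 with hardly any activity in human serum can drive uptake in mouse serum and protect mice, probably for that reason. If your antibody behaves likewise, which needs checking, the study will be underpowered.

Add serum from your recipient strain to those titrations. Start at 2.5%, enough for human neutrophils with pneumococci, and give each serum its own control heated at 56°C for 30 minutes. Calculate the parent-to-mutant concentration ratio at equal uptake in each. If it shrinks in mouse serum, expect a smaller effect. Neither ratio is a validated dose predictor, so take animal numbers from a pilot including the parent at the mutant's dose and three times higher.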